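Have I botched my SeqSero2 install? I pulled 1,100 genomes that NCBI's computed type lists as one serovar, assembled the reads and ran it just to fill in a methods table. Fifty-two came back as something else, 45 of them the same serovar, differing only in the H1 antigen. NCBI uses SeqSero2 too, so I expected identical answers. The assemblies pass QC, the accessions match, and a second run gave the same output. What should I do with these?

Your install is probably fine. NCBI's stored calls don't always reproduce locally, and the 45 may really be the other serovar.

The cause is uncertain, so take five and run your copy on NCBI's own assemblies (-m k -t 4). If NCBI's name returns, the difference is your assembly. Otherwise, suspect the version, database or mode.

Then run all 52 from paired reads in allele mode (-m a -t 2), setting aside mixtures and incomplete formulas. Build a fliC tree with both serovars' references, ideally laboratory-confirmed, and some undisputed genomes. Check whether the 45 also group apart by cgMLST profiles and gene content, or share a SNP cluster.

If your calls, the tree and the clustering agree, relabel or exclude them, even if SISTR's cgMLST serovar backs NCBI. That label names the nearest reference without reading H1.

Show both calls in your table, state your version and mode, and flag any that remain unresolved, running later analyses with and without them.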